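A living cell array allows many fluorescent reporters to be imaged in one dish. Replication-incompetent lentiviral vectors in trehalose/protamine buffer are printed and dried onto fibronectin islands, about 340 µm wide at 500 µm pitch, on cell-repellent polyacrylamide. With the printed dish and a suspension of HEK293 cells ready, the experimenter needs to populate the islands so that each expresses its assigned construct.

Each island's signal appears to arise when cells land on vector that has stayed where it dried. Rinsing before seeding or after attachment can increase cross-contamination, possibly by sweeping vector or loosely attached cells onto neighbouring islands. Therefore, add cells gently to the unrinsed array, leave it still for 30 minutes at room temperature, and move it smoothly to the incubator in the same medium. The repellent gel already confines growth. Evidence for this default is qualitative, so check it by comparing vector-free islands in rinsed and unrinsed dishes.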